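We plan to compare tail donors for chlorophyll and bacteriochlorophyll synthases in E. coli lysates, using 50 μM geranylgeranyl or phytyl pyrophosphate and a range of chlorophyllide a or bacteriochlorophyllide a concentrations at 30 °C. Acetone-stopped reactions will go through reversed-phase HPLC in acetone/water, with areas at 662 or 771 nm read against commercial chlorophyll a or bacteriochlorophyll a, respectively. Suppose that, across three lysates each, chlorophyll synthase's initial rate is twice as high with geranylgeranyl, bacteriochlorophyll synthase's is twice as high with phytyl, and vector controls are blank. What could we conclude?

If this comparison misled you despite blank vector controls, the unseen step would most plausibly be calibration, since geranylgeranyl products are read against phytyl standards. To create the chlorophyll result, though, the geranylgeranyl pigment would have to absorb twice as much per mole, and to create the bacteriochlorophyll result, half as much. Absorption at 662 and 771 nm comes from the macrocycle, and the tail's extra double bonds aren't conjugated with it. The molar responses should be nearly identical, with earlier elution in a gradient changing them by roughly a few percent.

The blanks also wouldn't reveal unequal donor availability through hydrolysis or membrane partitioning. However, both enzymes sit in the same E. coli background, so that bias should push them in the same direction and is unlikely to produce opposite preferences in initial rates.

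You could conclude that both enzymes accept both donors, with chlorophyll synthase favouring geranylgeranyl pyrophosphate about twofold and bacteriochlorophyll synthase favouring phytyl pyrophosphate about twofold under these conditions. Report these as rate preferences at 50 μM donor, since comparing donor Km values or specificity constants would require varying the donors too.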